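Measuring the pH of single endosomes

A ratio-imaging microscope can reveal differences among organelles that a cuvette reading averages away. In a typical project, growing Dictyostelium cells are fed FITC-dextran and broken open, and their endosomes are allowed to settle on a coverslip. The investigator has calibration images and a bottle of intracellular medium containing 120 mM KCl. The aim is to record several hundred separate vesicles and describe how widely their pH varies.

Each spot in such an image reports the acidity that survived isolation. On ice and without ATP, the proton pump cannot replace losses. Above roughly 25 mM monovalent ions, these vesicles can alkalinize, probably by exchanging protons for external cations. They can also aggregate, so one spot may be several organelles. Replace the KCl medium from lysis onward, because adding ATP later may not restore the gradient.

Prepare 210 mM sucrose, 20 mM HEPES free acid, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol. Adjust to pH 7.3 with Tris, since KOH or NaOH would add to the 18 mM potassium and sodium present. Keep sucrose constant even in coverslip rinses, as brief dilution can dissipate acidity.

1. Feed exponentially growing cells 2 mg/ml FITC-dextran for two hours, then wash away free dye.
2. Chill them in five volumes of buffer on ice for five minutes, and pass them twice through a 5 µm polycarbonate filter.
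3. At 4 °C, spin at 1,000×g for five minutes, then at 2,000×g and 4,000×g for ten minutes each, keeping each supernatant.
4. Collect the vesicles at 20,000×g for ten minutes. Omit lengthy gradient purification, which can cause lasting loss of acidity.
5. Resuspend in buffer with 1 mM ATP and 10 mg/ml bovine serum albumin, and image promptly.
6. Compare the 494/450 nm excitation ratio, at 518 nm emission, with pH standards on the same microscope. Expect an average a little above pH 6, rising toward buffer pH with 2 µM nigericin.

The salt limit is approximate, and findings differ among laboratories. Before collecting the full data set, check pH and clumping at several salt concentrations with osmolarity held constant.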